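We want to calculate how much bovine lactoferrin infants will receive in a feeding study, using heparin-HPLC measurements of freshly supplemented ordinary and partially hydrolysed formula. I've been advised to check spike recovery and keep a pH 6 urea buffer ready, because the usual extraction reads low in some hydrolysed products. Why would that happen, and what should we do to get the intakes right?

The cause is unsettled. Food components possibly trap lactoferrin or interfere with its capture on heparin, and the additives may loosen those associations. Alternatively, one extraction may just be incomplete, in which case a second plain one is enough.

What happens is clearer. A single pH 8 phosphate extraction misses roughly half the supplement in some partially hydrolysed formulas, and the pH 6 mixture largely prevents that. For an affected feed, you would halve the calculated intake and could see a false difference between groups. Laboratories have had differing results, so check both of your formulas.

The same plan works under either explanation. Assay each formula in triplicate before and after spiking at the study dose, extracting twice in warm 200 mM phosphate at pH 8. Keep this where you find 90–110% of the spike. For a formula below that range, use 200 mM phosphate, pH 6.0, with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20. Then multiply the amount each infant consumes by the content obtained with that formula's chosen extraction.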